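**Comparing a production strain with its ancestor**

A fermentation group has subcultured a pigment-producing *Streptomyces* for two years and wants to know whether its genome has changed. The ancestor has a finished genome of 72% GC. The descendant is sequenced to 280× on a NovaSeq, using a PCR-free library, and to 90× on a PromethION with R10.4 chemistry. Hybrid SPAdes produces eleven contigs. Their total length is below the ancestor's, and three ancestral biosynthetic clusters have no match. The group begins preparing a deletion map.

A map drawn now could show deletions where the DNA is intact. Hybrid SPAdes builds a short-read graph and uses long reads mainly to resolve it. At extreme GC, poorly represented regions can stay missing, however good the long reads are. The loss can reach roughly a tenth of a genome, and BLAST cannot find omitted sequence. Real deletions must therefore be established another way.

1. Assemble the descendant's long reads alone, for example with Canu. This matters most, because it removes the dependence on the Illumina graph. Repeat with subsamples to see whether size and contiguity have plateaued. High-GC genomes may need around 70×.

2. Decide whether to polish. With R10.4 reads at about 40× or more, short-read polishing adds little. Older chemistry needs a tool such as Pilon, and frameshifts remain suspect wherever short reads do not map uniquely.

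3. Align the new assembly to the hybrid, discounting contaminants and duplicated contig ends. Calculate size excess as (long-read length − hybrid length) / hybrid length. Extra regions with normal long-read depth and little short-read depth suggest library bias.

4. Annotate both assemblies, since either may miss a cluster call. Match clusters by nucleotide alignment, which tolerates frameshifts. Flag split clusters and those at contig ends before counting.

5. Map the raw long reads to the ancestor. Coverage throughout a cluster shows that it remains. A lack of cluster-specific coverage supports deletion, especially if single reads join the flanks.

6. Mark a deletion only when the long-read assembly and raw reads agree. For unresolved cases, write "not detected in this assembly" and name the assembler.

Evidence for large assembly losses is limited and comes from older nanopore chemistry. Some laboratories obtain nearly complete hybrids between about 30% and 68% GC, so use steps 3–5 to learn whether your strain is affected.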